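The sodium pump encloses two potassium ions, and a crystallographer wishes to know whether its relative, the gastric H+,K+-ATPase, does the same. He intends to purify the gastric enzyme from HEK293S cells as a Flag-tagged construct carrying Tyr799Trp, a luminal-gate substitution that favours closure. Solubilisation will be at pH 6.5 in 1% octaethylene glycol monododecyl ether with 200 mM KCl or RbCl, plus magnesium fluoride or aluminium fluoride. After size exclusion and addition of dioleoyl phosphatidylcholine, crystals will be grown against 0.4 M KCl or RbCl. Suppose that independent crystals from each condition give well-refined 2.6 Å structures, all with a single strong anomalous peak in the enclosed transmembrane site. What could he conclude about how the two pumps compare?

Let's start with what counting ions in a crystal relies on. It works for the sodium pump because a fluoride analogue traps the occluded state, the sites are saturated, and neighbouring ions can be resolved. Here we have the same kind of trap and 200 to 400 mM cation, far above the roughly millimolar concentrations that activate the pump. At 2.6 Å, two ions about 4 Å apart should give two peaks or a clearly elongated one.

We also need the construct to represent the native enzyme, so could Tyr799Trp have removed a site? It would have to rearrange the coordinating residues or shut the gate before a second ion could enter. But it sits at the luminal gate and favours a closure that the pump normally performs, and the enzyme has ample time to equilibrate with cation. Distortion would probably show in the refined coordination geometry. The wild type also offers its own explanation for one ion, since it has a lysine in the binding region where the sodium pump has a serine. A mutation artefact is therefore unlikely.

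With both cations and both analogues agreeing, he can reasonably conclude that the gastric pump occludes one potassium ion under these conditions, against the sodium pump's two. That supports electroneutral exchange of one proton for one potassium ion per ATP, although transport stoichiometry is inferred here and not measured.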